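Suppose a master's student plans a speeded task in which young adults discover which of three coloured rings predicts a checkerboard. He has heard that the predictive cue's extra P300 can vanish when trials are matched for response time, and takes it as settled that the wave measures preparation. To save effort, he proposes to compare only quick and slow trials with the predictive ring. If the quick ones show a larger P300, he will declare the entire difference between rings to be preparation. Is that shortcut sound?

**Question 1. Is he entitled to his premise?**

Only in part. Using the cue to prepare is the probable explanation, but merely noticing a ring known to matter would fit the same pattern. The pattern itself also varies from lab to lab, so he has to establish it in his own recordings.

**Question 2. What does the shortcut miss, and what should he do instead?**

Amplitude could vary with speed and still differ between rings at equal speed. His single comparison would never reveal that remainder.

He should assess knowledge separately and take late trials from people who can state the relation, since a correct forced choice could be a guess. He should measure the parieto-occipital P300 from 300 to 600 ms after ring onset and apply one test throughout. Changing from selected electrodes to a strict whole-scalp test could conceal a surviving effect.

Within each person, he then pairs high- and low-probability trials whose response times differ by under 5 ms, compares their amplitudes, and repeats with limits of 10 and 15 ms. His own comparison stays in, as each person's fastest third against their slowest third of predictive-ring trials. Lastly, he draws unmatched high- and low-probability subsets from the same people, just as small as the matched ones, and uses confidence intervals to compare the matched and unmatched effects.

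**Question 3. Which outcomes permit which conclusions about the group?**

He should look at the small unmatched subsets first. If even they lose the effect, a null result after matching is uninformative. If they hold on to it, matching clearly reduces it, and quick trials have the larger P300, he should describe the wave as tied to performance and take knowledge from people's reports. If the ring difference persists at equal speed, he should conclude that it carries cue information beyond response speed.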